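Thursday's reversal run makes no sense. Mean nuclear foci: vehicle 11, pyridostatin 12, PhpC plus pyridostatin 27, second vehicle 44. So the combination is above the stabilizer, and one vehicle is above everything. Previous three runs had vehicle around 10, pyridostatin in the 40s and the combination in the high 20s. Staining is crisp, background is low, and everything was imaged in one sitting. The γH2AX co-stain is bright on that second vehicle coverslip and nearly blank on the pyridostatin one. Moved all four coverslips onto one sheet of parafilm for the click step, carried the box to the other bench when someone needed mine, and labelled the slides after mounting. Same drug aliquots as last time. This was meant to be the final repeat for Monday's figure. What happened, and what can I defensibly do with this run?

The pyridostatin and second vehicle coverslips were almost certainly swapped, probably while unlabelled on the parafilm or at mounting. Exchange them and you have vehicles at 11 and 12, pyridostatin at 44 and the combination at 27, matching your earlier runs. The γH2AX agrees, since pyridostatin causes DNA damage. Dosing the wrong well would look the same, while bad drug or staining would not.

Check for anything that establishes identity independently of the results, such as a marked coverslip or a photo of the layout. If you find it, correct the labels and document why. Otherwise, don't relabel the run or drop only the odd coverslips. The γH2AX is persuasive, but it is itself a treatment response, so you would be assigning groups by outcome.

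For Monday, use the three earlier runs as n = 3, showing each run's mean. Keep Thursday's data under the original labels, and state that a fourth run was excluded for a suspected sample mix-up. If you need four, repeat it and update the figure afterwards, or stain spare coverslips from Thursday if any remain in their labelled wells. Those would also distinguish a swap from a dosing error.

Next time, label the parafilm positions and slides beforehand, mark one corner so a rotated box is obvious, and move one coverslip at a time.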